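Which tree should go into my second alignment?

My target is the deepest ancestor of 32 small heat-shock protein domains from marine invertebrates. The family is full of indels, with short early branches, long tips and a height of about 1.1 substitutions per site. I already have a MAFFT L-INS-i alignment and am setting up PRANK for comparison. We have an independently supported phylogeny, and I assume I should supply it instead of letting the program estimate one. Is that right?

That's right, supply it. Withholding a trusted guide tree makes sense when you want the root of a divergent, gappy, star-like family and are aligning with PAGAN or Clustal Omega. Those programs can lose accuracy at the root when given the true phylogeny. You are using PRANK, which benefits from it across the tree, including the deepest node.

Pass your rooted tree with `-t=yourtree.nwk` and align as normal. Retain every column in both the PRANK and MAFFT outputs. For each, infer marginal ancestral states on that same phylogeny, with indels also inferred by likelihood.

Then compare the two ancestors, labeling any differences as uncertain and questioning a sequence that greatly exceeds the living domains in length. L-INS-i often has the edge at this depth, while PRANK is a useful partner because it keeps insertion and deletion errors in better balance.

Those tendencies come from simulated families. Should you need a tiebreaker, simulate on your own phylogeny and see which route gets closer to the known root.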